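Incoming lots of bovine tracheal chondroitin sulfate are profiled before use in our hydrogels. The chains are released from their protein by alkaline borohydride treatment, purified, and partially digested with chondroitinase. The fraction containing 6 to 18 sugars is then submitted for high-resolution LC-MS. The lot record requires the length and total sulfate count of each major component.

Negative mode is the usual choice for sulfated sugars, and its flaw is poor peptide sequencing. That matters for glycopeptides, where one gentle positive run can supply both peptide and sulfate count. These chains have been released from protein, so proceed as usual.

1. Use gentle negative electrospray, because free acidic sugars ionize well and retain sulfate that way.
2. Assign length and sulfate count from intact masses, allowing for adducts and reduced ends, because fragments can shed sulfate.
3. Run a known sulfated oligosaccharide alongside, to confirm that the source preserves it.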